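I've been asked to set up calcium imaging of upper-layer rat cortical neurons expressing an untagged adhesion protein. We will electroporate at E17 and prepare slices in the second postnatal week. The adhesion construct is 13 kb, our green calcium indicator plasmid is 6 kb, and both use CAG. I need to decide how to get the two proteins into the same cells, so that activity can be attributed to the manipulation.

If I just mix the stocks, I'm assuming that two very different lengths of DNA will end up in the same place. I would never assume that on a gel. A field separates molecules by how easily they thread through their surroundings, and a wall of cells probably offers some of the same resistance.

In mouse cortex, the larger plasmid favors later-born, superficial neurons, while the smaller also labels earlier-born, deeper ones, against the prediction from dilution. Rat cortex is also built inside out, so cells nearest the ventricle should supply the neurons that finish highest. I therefore suspect a deep fringe with indicator alone. Its normal activity would mask an effect, or make the protein seem to act only superficially. I can't take that as established in rat, or borrow the distance from mouse.

I'll aim for matched mobility and test whether it matters. The pilot will pair a 13 kb red reporter with either a 6 kb or a 13 kb green one. With red at 1.3 µg/µL, equal molarity requires green at 0.6 or 1.3 µg/µL, respectively. I'll handle the stocks cold and inspect supercoiling on an uncut gel. Within each brain, I'll compare soma distances from the pia, using animals as replicates and swapping colors to check brightness. If only the unequal pair shows an offset, I'll lengthen the indicator plasmid to 13 kb before we begin imaging.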